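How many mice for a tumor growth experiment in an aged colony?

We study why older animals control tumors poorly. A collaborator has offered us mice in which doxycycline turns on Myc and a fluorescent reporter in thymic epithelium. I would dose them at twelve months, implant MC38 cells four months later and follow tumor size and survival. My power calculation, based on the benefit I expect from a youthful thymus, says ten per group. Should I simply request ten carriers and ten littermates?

**Best answer:** Ask for about 38 carriers, plus cover for age-related deaths. Your calculation assumes every carrier gets a youthful thymus, but expect that in only about one in three. Using a planning rate of 0.35, 29 carriers yield ten responders on average, and 38 give you about 90% assurance. That rate is tentative, so revise it once you have screened your own animals.

You then have to find the responders, or their benefit will be diluted to about a third in the carrier average. Fluorescence won't help, since mice that fail to regrow light up equally well. Use chest ultrasound shortly before implantation. Waiting until necropsy is unsafe because tumor burden can itself shrink the thymus.

Calibrate first in tumor-free young, old and induced mice by fitting thymic cell counts against scanned volumes. Call a thymus enlarged if its volume predicts at least 1.5 times the old-control average, and test that rule on a few more mice.

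Plot enlarged carriers, unenlarged carriers, dosed littermates and young controls separately. A regrowth benefit should distinguish the first group from the next two. Check starting health, because responders select themselves, and also publish their proportion and the all-carrier comparison.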